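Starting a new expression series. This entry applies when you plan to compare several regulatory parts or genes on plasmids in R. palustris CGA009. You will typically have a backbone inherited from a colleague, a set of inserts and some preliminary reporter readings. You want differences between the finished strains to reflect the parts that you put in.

Most people reach for kanamycin and check that a red reporter glows. That can mislead, because kanamycin supports pBBR1-mRFP but may leave fewer plasmids than chromosomes with lacZ or RSF1010.

1. Start with gentamicin at 300 µg/mL, because it is more dependable across these constructs.
2. Time wild-type growth arrest, then incubate on antibiotic-free plates for ten days. This exposes slow or reversible inhibition.
3. Reverse the marker or add an intervening terminator, since read-through can outweigh your promoter.
4. Pilot your exact origin, marker and cargo. This matters most, because a substitute can conceal failure.
5. Quantify marker and dxs in mid-exponential total DNA by qPCR at 90–110% efficiency. A marker/dxs ratio under one reveals poor maintenance that growth would hide.
6. Examine independent fluorescent transformants and revived stocks by cytometry, because means conceal dark cells.
7. Replace a failing marker before increasing the dose, which burdens growth.
8. Recheck phototrophically, using RT-qPCR or enzyme activity because fluorescence needs oxygen. The default rests on limited, mostly aerobic evidence, and kanamycin constructs that pass remain acceptable.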